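# A brighter POPTOP signal need not mean more Wnt signaling

In the C. elegans L4 somatic gonad, the multicopy Wnt reporter POPTOP can brighten when you expect repression. It can rise severalfold even as nuclear GFP::POP-1 increases, and after warming, temperature-sensitive mutants of the activator LIT-1 are two to three times brighter than wild type. Reading brightness as pathway activity therefore risks labeling activators as inhibitors, so also assess POP-1 localization and cell fate.

Reduced LIT-1 activity is the likely reason the mutants are brighter. However, unless controls share the temperature shift, the comparison is not like-for-like, and temperature history or staging could contribute.

LIT-1 drives POP-1 out of the nucleus, so one possible explanation is that the reporter's many binding sites need unusually abundant POP-1. Alternatively, brightening could reflect real activation through increased SYS-1, POP-1's coactivator.

Results differ between labs, so before interpreting POPTOP in your tissue and stage, image stage-matched wild-type and LIT-1 mutant animals grown together for 48 hours at 15°C and then 24 hours at 23°C, alongside unshifted sets, adjusting the timing for other stages. Mutant-specific brightening means brightness alone cannot classify genes, dimming makes the usual reading plausible, and no change calls for confirming inactivation and using another readout.

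The following approach is workable for evaluating hits.

1. Divide background-subtracted intensity by that of matched controls. Depleting SYS-1 dims the signal about tenfold.
2. Retest bright hits with POP-1 or SYS-1 reduced, using one vector for double RNAi. Losing the increase shows dependence on that protein, but not agreement with endogenous targets.
3. Image GFP::POP-1 and LIT-1::GFP in the gonad. Whole-animal Western blots may miss local changes. Brighter GFP::POP-1 nuclei could reflect reduced export or increased expression.
4. Count seam cells, normally 16 per side, as indirect evidence from another tissue. Treat mothers, using weaker RNAi for essential genes. This can reveal losses that feeding from hatching misses, probably by acting earlier, though clone differences or scoring only rare survivors could contribute.
5. Read counts alongside POP-1 localization, because both depleting and overexpressing LIT-1 lower them. The posterior/anterior nuclear GFP::POP-1 ratio in seam sisters is normally about 0.75, and values near 1 indicate lost asymmetry.

The brightening holds for syIs187 in the L4 uterus and spermatheca with cacn-1 RNAi, which raises nuclear GFP::POP-1, and with lit-1(ne1991) or lit-1(or131). That RNAi also brightens the related reporter POPHHOP, though less. The usual direction holds for wrm-1 RNAi, which slightly dims gonadal POPTOP, and in embryos, where maternal LIT-1 depletion partly dims it.

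By default, record hits only as raising or lowering the reporter, and call them candidate activators or inhibitors once localization and fate agree.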